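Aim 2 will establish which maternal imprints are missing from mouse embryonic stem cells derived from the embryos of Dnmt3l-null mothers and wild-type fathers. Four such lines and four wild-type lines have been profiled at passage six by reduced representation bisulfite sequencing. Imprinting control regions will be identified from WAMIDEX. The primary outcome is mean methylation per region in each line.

Boundary review will precede scoring, because catalogue entries can omit the very stretch that was sequenced. We will examine all covered CpGs inside, between and within 2 kb of the entries. Entries will be merged or extended only through adjoining CpGs that are approximately 50% methylated in wild type and severely hypomethylated across mutant lines. The resulting intervals will be fixed for all lines, and means will include every adequately covered site. Original and revised scores will both be reported. No locus will be declared unassessable before this review.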